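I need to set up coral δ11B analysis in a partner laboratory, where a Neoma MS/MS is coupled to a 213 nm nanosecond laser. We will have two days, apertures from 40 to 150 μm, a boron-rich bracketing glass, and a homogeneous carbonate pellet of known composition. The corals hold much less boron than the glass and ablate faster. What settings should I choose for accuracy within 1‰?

Weak signal argues for a bigger spot on the coral, and fast ablation for a smaller one. Either would separate the unknown's conditions from the standard's. Dividing one measurement by another cancels only what they have in common, so each such adjustment gives bias a way in.

With a 193 nm laser on this spectrometer, carbonate reads heavy when its beam is wider than the glass's, contrary to the fall seen on older instruments and expected from plasma loading. Equal diameters also work better there than equal ablated mass. If that carries over, big coral spots would overstate calcifying pH. With another laser, though, I know neither sign nor size.

I will start with one diameter for everything, giving about 40 mV of 11B on 10^11 Ω amplifiers from the poorest coral, and one fluence, repetition rate and mode. On the first morning I will fix the glass beam and run the pellet in triplicate at smaller, equal and larger diameters, plotting the shift from the matched value against the beam area ratio. Similar behaviour would appear as a plateau below one and a climb above it. Provided the matched value agrees with the accepted one, the corals will run at equal diameters.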